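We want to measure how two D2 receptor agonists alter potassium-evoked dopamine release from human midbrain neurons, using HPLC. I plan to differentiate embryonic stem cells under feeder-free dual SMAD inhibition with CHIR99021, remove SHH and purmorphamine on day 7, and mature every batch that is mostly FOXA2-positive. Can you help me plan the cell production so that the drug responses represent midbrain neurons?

A quick result could attribute drug responses to midbrain neurons when few of their progenitors expressed EN1. Abundant FOXA2 does not show that Hedgehog exposure was long enough. In one human line, and possibly others, continued purmorphamine lifts day 13 EN1 positivity considerably, while FOXA2, LMX1A and OTX2 remain equally high.

Stain for all four. If only EN1 lags, compare your withdrawal against 2 µM purmorphamine kept throughout patterning. Count EN1/LMX1A double-positive nuclei on day 16, and switch if extension wins in three differentiations with FOXA2 and OTX2 intact.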